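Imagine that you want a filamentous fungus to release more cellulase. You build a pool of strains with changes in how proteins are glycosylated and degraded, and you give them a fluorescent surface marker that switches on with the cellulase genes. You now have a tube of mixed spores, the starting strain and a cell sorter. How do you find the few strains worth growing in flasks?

Each dot on a sorter plot records one cell at the age when you sampled it. We usually choose germlings because they fit the nozzle, and that serves well for transcription factors. But protein processing probably holds output back only once export is heavy. Sample before then, and winners can look just like their parent.

So let the culture get busy. For Trichoderma reesei, give pool and parent a day on glucose, then about 72 hours on 2% cellulose. Now digest the walls at 30 °C, using 10 mg/mL lysing enzymes and 1 mg/mL cellulase with osmotic support. The resulting protoplasts fit the nozzle and, surprisingly, still glow enough to sort.

Filter them, and collect those brighter than the parent singly in glucose medium with 1 M sorbitol. Take three for every survivor you want.

The timing story is still a hypothesis, since this procedure also changes the inducer and the cell form. Nor do we know where the remaining fluorescence sits. Always confirm secreted activity in flasks against a marker-matched parent.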